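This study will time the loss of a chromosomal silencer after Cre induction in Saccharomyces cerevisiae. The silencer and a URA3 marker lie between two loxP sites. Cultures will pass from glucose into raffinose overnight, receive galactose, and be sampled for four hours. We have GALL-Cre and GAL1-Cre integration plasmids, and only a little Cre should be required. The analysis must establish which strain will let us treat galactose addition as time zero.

Single-copy, full-length GAL1 will be our starting choice. Although GALL yields about one-fiftieth as much when induced, it is leakier in raffinose, probably because complete Gal80 repression needs a pair of Gal4 sites that GALL no longer has. Overnight leak could excise the silencer long before time zero.

**Promoter selection.** Verified single-copy fusions to a degron-free fluorescent protein will be measured at steady state in glucose and raffinose. We will subtract reporter-free fluorescence in each medium and divide by the similarly corrected, fully induced GAL1 value. The raffinose result will govern the choice, since Mig1 repression in glucose conceals the difference. A destabilized reporter will serve only to check that single cells induce promptly and uniformly.

**Functional check.** Fluorescence does not give a recombination rate. We will maintain the Cre strain on glucose and score the fraction of colonies lacking URA3 after the raffinose overnight and in an uninduced culture at four hours. If that background would obscure the earliest induced samples, we will shorten raffinose growth or add hormone control of Cre activity.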